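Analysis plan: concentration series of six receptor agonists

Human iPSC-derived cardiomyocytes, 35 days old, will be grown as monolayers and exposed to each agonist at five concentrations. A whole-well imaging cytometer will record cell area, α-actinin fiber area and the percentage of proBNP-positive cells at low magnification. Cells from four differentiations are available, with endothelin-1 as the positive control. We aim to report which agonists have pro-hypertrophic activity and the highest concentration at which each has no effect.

The primary endpoint at every concentration will be NPPA and NPPB mRNA, measured by qPCR. In these cells, low-magnification morphology and proBNP staining can both miss two- to fivefold transcript increases, so the cytometer alone could place a no-effect concentration well inside the active range.

**Treatment.** Sister wells will be dosed for 24 hours without serum, after checking RNA yield and excluding toxic concentrations. Each differentiation will include vehicle, 100 nM endothelin-1 and 10 nM bryostatin-1. The last shows whether a moderate response is detectable, which endothelin-1 cannot establish. All conditions will go to qPCR regardless of their images.

**Calculation.** Technical replicates will be averaged. For each gene, ΔCq is its Cq minus the mean Cq of ACTB and 18S, and fold change is 2^−(ΔCq treated − ΔCq vehicle). Means and 95% confidence intervals will be computed on the log2 scale across the four differentiations, then converted to fold changes.

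**Decisions.** The threshold will be fixed from vehicle variability, with 1.5-fold as an unvalidated starting value. A rise clearly above it in either gene counts as activity. A concentration will be declared inactive only if both controls respond and the upper confidence limits for both genes lie below the threshold. Ambiguous conditions will be repeated.

**Secondary endpoints.** Perinuclear proBNP will be imaged at 24 hours, with brefeldin A for the final three, and cytoskeletal area and intensity at 48 hours. Plate acceptance will not require enlargement, because even endothelin-1 can leave cell area unchanged and reduce detected fiber area by about a fifth while brightening the stain by about a third.

**Interpretation.** Evidence for this imaging behavior is narrow, so we will check whether our line and cytometer reliably detect bryostatin-1 before using images to exclude anything in later work. Positive calls will be reported as hypertrophy-associated signaling, without a claim of growth.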